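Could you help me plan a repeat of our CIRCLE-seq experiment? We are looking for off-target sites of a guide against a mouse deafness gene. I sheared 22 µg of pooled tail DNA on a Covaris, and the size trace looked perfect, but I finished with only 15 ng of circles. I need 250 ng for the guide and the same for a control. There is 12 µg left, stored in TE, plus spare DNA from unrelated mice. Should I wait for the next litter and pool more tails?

The circles you measure are the survivors of a selection in which exonucleases destroy any fragment lacking an adapter at either end. A fivefold drop in ligation per end therefore costs about twenty-five-fold in yield, with no change in your size trace. Sonication may leave such poorly ligating ends. That mechanism is unconfirmed, but recovery can be far higher with enzymatic fragmentation, so try it before waiting for pups. Repeating your present procedure would take over 700 µg.

1. Clean the DNA out of TE and into EDTA-free buffer, because EDTA inhibits the fragmentation enzymes.
2. Using KAPA HyperPlus or a similar kit, digest spare DNA for several different times, and pick the one averaging 300 bp. The spare DNA should have been extracted like your sample.
3. Fragment 3.5–4 µg under those conditions as a pilot.
4. Perform end repair and A-tailing, attach the uracil-containing stem-loop adapter, and treat with lambda exonuclease and exonuclease I.
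5. Open the adapters with USER and polynucleotide kinase, ligate into circles at 5 ng/µL, and finish with Plasmid-Safe DNase.
6. Divide the purified circle mass by the starting mass, then divide 500 ng by that fraction to get your total input. Your 12 µg is enough at about 4.2% recovery, or somewhat more after cleanup losses. Take more tails only if the requirement exceeds your stock.
7. Incubate 250 ng of circles in 100 µL with Cas9 and guide at 90 nM each. Prepare and sequence that library alongside the control.
8. Look for your intended target near the top and a consensus matching the guide and PAM. Review strange reads, since the enzymes can join nearby opposite-strand sequences in a small share of molecules.
9. Validate candidates by amplicon sequencing against wild-type mice, expecting about 0.1% background.

A recovery of several percent is a reasonable hope, but the evidence is narrow and equal detection sensitivity has not been established. Base your schedule on what your pilot yields.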